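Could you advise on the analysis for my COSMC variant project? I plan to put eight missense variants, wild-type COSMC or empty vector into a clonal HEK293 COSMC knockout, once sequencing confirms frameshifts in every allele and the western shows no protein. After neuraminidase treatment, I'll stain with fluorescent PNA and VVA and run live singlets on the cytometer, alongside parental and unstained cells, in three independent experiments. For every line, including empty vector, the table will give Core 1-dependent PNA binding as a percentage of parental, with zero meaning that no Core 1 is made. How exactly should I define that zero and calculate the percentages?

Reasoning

The tempting zero is unstained cells, but they measure only autofluorescence. Neuraminidase also uncovers galactose on glycolipids and other glycans that can bind some PNA, so the zero must come from cells that are both treated and stained.

That suggests your empty-vector knockout. Sequencing and the western should settle whether COSMC is gone, but what can the cells still make? COSMC is the chaperone, while the enzyme, C1GALT1, continues to be translated. If a little folds unaided, the cells will keep delivering some Core 1 to their surface. Strong VVA staining would not exclude this, because abundant Tn can coexist with a little Core 1. Subtracting empty vector would make that row zero by definition and understate weak variants. I cannot be sure your clone retains activity, but it is plausible enough to undermine your stated meaning of zero.

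Could the staining itself distort things? Lectins agglutinate cells, and dense suspensions can deplete the probe, but singlet gating and ordinary matched staining should keep those effects small. The missing piece is a line lacking the enzyme.

I would therefore define zero with a verified C1GALT1 knockout in the same HEK293 background, treated with neuraminidase and stained alongside everything else. Within each experiment, take the median PNA fluorescence of live singlets on a linear scale and calculate 100 × (sample minus C1GALT1 knockout) / (parental minus C1GALT1 knockout). Report the three percentages with their mean and standard deviation, retaining negative values, and show VVA separately. These describe binding, which need not be proportional to Core 1 abundance. Empty vector then gets its own measured value, possibly above zero, and a variant shows rescue to the extent that it exceeds that value.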